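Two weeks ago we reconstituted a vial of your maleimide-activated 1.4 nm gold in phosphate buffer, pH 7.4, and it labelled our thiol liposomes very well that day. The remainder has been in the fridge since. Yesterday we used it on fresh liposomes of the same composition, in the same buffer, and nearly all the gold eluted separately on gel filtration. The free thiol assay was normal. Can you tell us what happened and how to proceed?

The maleimide groups have almost certainly hydrolysed during storage. In water at pH 7.4 they gradually open to a form that no longer reacts with thiols, and refrigeration only slows this. The gold itself remains intact, so it looks normal but elutes separately. Your normal thiol assay also points to the reagent.

The remaining solution can't be reactivated, so you'll need a new vial:

1. Have the liposomes ready first, in degassed phosphate buffer with 1 mM EDTA at pH 6.5 to 7.0. The lower pH slows hydrolysis, and EDTA limits thiol oxidation.
2. Remove any DTT, mercaptoethanol or TCEP by gel filtration, since all of them consume maleimide.
3. Reconstitute the gold immediately before use and mix at the ratio that worked before.
4. Incubate for one to two hours at room temperature or overnight at 4 °C, then separate on your usual column.

To confirm the cause, label a small portion of yesterday's liposome batch with fresh gold, after rechecking its thiols. Brown colour eluting with the liposomes settles it. If fresh reagent also fails, check that the thiols are detectable on intact vesicles without detergent, and send us the lot number and elution profile.

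For future work, keep unopened vials dry at −20 °C and treat each as single use. If a vial is more than you need, label several batches on the same day, which is more reliable than freezing aliquots. Your old solution is still useful as a control for nonspecific binding or for marking where free gold elutes.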